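# Identifying an endogenous claudin on an immunoblot

**Will the endogenous band line up with my transfected control?**

Not necessarily. Endogenous claudin-23 from human T84 colonic cells runs at about 130 kDa in boiled, reduced samples and disappears with knockdown. In transfected HeLa cells, the same antibody detects a single band at the predicted 32 kDa. If you cut the membrane around the predicted mass or dismiss a band four times higher as nonspecific, you could wrongly conclude that the protein is absent.

Claudin-null cells expressing single claudins remain useful for testing antibody recognition and cross-reactivity.

**What does the high band mean?**

It depends on claudin-23 expression, but why it runs high is not established. It could be an SDS-stable oligomer, an aggregate formed during lysis or boiling, or a covalently modified form. The difference from HeLa could reflect either the cell type or how the protein is expressed. Report it as a knockdown-sensitive band, giving its apparent mass and your sample preparation, without assigning a subunit count.

The 130 kDa position is known for T84 cells with one antibody and one protocol. It is not established for other cells or tissues, other antibodies, or unboiled samples.

**How should I set up the blot?**

A workable preparation is to lyse in RIPA buffer with protease and phosphatase inhibitors, heat at 100 °C for 10 minutes in LDS sample buffer with 100 mM DTT, and load 20 μg per lane. Choose gel and transfer conditions covering roughly 15 to 250 kDa, probe the uncut membrane, and image the whole lane.

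Prepare cells carrying two independent shRNAs, separately, alongside a non-silencing control. Match confluence and differentiation, because claudin-23 expression rises as intestinal epithelial cells differentiate. Harvesting three to four days after confluence works for T84. Immunostaining should also fall with knockdown.

**How do I decide which band to use?**

Split control and knockdown lysates, boil half, warm half to 37 °C, and blot them together. Use the band that falls with both knockdowns, whether near the predicted mass or higher. If it runs high only after boiling, suspect aggregation and stop boiling. If no band falls, verify knockdown by qPCR before rejecting the antibody.

If you cannot run this check, keep the whole lane and report every candidate band as unconfirmed, treating 130 kDa as the leading candidate for claudin-23 in boiled T84 lysates. Do not call the protein absent just because nothing appears at its predicted mass.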